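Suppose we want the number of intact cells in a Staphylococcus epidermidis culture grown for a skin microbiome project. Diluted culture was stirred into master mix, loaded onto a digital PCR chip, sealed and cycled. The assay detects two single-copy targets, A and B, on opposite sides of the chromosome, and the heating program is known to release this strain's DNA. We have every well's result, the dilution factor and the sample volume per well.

First ask whether cells arrived in the wells whole. Fragile organisms such as gonococci can lyse in master mix, which is why they are loaded ahead of the reagents. This organism is a staphylococcus, whose thick wall withstands ordinary unheated PCR mix. Premixing was appropriate, and the data can be used as they stand.

Let cells, free A fragments and free B fragments enter wells independently, with Poisson means c, a and b. A well lacks signal A only when it receives neither a cell nor an A fragment, so the A-negative fraction is qA = exp[−(c + a)]. Likewise, qB = exp[−(c + b)]. A completely dark well must receive none of the three, so q0 = exp[−(c + a + b)].

Dividing q0 by qA × qB cancels both fragment terms and leaves exp(c). Hence c = ln[q0/(qA × qB)].

This removes chance pairings of fragments, which a raw tally of double positives would count as cells. Divide c by the sample volume per well, multiply by the dilution factor, and report the concentration. As in plating, a clump counts once.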